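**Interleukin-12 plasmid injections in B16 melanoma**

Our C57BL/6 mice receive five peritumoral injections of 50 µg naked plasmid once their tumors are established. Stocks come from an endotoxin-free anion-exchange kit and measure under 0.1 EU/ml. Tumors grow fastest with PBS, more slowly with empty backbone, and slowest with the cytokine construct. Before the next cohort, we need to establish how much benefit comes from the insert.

Repurify both plasmids before attributing the backbone's activity to CpG. A bacterial stimulant invisible to the Limulus assay may be slowing growth or assisting the cytokine.

1. Equilibrate Triton X-114 with ten volumes of TE, pH 8.0, for six hours at 4°C, then overnight at 37°C. Keep the bottom layer without the interface. Complete three rounds.
2. Using endotoxin-free reagents to prevent recontamination, bring DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M.
3. Vortex in 0.03 volumes of detergent and ice for 15 minutes to dissolve it.
4. Separate the phases at 37°C for ten minutes. Spin for two minutes at 400 × g at room temperature, because cold remixes them.
5. Keep the upper phase, which holds the DNA. Extract three times altogether.
6. Recover DNA with 0.7 volumes of room-temperature isopropanol, wash with cold 70% ethanol, and redissolve in TE.
7. Compare growth under PBS, kit-only backbone, and extracted backbone from one batch, since supporting evidence is thin. A vanished delay implicates contamination.

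Judge the insert against extracted backbone.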